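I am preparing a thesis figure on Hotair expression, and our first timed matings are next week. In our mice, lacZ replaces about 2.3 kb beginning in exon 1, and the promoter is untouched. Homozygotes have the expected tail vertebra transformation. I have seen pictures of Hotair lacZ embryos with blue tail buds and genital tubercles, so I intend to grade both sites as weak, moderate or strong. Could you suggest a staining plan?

The usual approach is to assume that lacZ behind the native promoter will stain wherever the RNA is made, but that assumption fails for your design. The near-complete Hotair replacement transforms the tail vertebrae without reporting expression. Expect little or no specific staining, however convincing the skeletons are.

First, confirm your breakpoints and trace those pictures to their allele, since a paper can include several. The tail bud and genital tubercle pattern belongs to the small replacement starting in exon 2. You cannot use it to predict staining in your mice. Your deletion may remove regulatory or splicing elements in the first exon or intron, although that cause is untested.

Second, postpone the figure and run a pilot. Stain about five heterozygotes near embryonic day 12.5 for up to 24 hours, with wild-type littermates and a proven lacZ line in the same batch. Add "no specific staining" to your scale, or you may end up grading background as weak expression.

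Third, detect Hotair RNA in wild types of the same stage. If the RNA is there and the positive control is blue while your heterozygotes are blank, suspect the allele and stop adjusting the stain. If the control is blank, fix the procedure. If the RNA is undetectable too, check the probe and try other ages.

Fourth, plan to make the figure by in situ hybridization or with an exon 2 allele. Any new construct should preserve exon 1 and the first intron and supply lacZ with a start codon and Kozak consensus. Keep your present mice as the surer null, because a smaller deletion could leave functional RNA, and compare phenotypes if you maintain both lines.

Finally, keep the claim in your thesis specific to Hotair. The direct evidence of failure goes no further, and exon 1 reporters at other genes often work well.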